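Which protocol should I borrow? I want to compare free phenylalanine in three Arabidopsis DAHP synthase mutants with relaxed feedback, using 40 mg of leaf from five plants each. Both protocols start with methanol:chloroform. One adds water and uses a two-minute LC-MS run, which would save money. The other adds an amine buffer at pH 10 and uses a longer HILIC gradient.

Best answer: Ask what can react between the freezer and the detector. Whenever preparation carries on a sample's chemistry, you measure a later state than the one you wanted. A protein made in red cell precursor lysate, for instance, can pick up phosphates there, and so appear less degradable in a subsequent assay.

Your mutants are likely to stockpile arogenate, one reaction short of phenylalanine. Mild acidity completes that reaction without an enzyme. With water, about half converts, and phenylalanine can read up to six times too high. You might rank the mutants largely by their arogenate.

Take the second protocol. Per 175 µL of extract, add 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol, pH 10. After freeze-drying the upper phase, keep it alkaline in 80% methanol with 1 mM NaOH. Keep the longer gradient too, because arogenate converts inside the instrument as well. Expect two peaks at m/z 164.071 in negative mode, and count the earlier one, which matches your phenylalanine standard.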